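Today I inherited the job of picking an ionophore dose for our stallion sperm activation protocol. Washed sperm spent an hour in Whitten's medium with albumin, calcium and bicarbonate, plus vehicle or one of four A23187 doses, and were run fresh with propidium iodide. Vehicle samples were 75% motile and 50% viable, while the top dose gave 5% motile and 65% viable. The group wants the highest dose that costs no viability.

My controls have more swimmers than living cells, which cannot be true. Motile sperm agglutinate in this medium and get gated out, understating viability. Ionophore immobilizes and releases them, so it could look protective while doing harm.

I'll repeat the series with 30 minutes of fixable viability dye, then 2% paraformaldehyde, because separating unfixed sperm injures them. Next I'll wash, disperse in 1% Triton X-100 for 10 minutes, wash again and acquire in Accumax. Dose selection waits until control viability roughly matches or exceeds total motility.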